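Bacteria held back by methylglyoxal, a component of manuka honey, often start growing sooner if catalase is added. Yet catalase is used to remove only honey's peroxide, so peroxide can get undeserved credit. Any reagent that touches two contributors has both effects booked to its nominal target.

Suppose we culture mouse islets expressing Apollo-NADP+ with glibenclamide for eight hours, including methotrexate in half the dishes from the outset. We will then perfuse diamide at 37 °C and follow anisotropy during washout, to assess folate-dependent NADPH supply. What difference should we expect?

Methotrexate may also have two actions, though here they would cancel and understate the contribution. Besides blocking folate cycling, prolonged exposure may inhibit NAD kinase, preventing the extra NADP+ that would reveal the block. In zebrafish beta cells, eight-hour co-treatment erases the effect. Suspect a false negative in mouse islets too, and check the timing as follows.

1. Keep the full eight-hour stress in every stressed arm.
2. Compare vehicle, continuous methotrexate and methotrexate for the final hour only, starting from the zebrafish dose of 50 µM.
3. Fit plateau and half-time separately. In fish, the late dose lowers the plateau without detectably changing half-time.
4. If islets behave likewise, only late dosing should leave a deficit. In that case, adopt it.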